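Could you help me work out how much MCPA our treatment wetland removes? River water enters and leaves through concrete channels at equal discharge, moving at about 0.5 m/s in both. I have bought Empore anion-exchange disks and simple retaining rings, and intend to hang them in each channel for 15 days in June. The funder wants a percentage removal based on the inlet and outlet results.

First make sure you will have intact disks to compare. Left bare in those channels, they may begin to fail structurally after a week or so, and damage will not cancel in a ratio. Rings alone are suitable for a screen lasting one to four days. Evidence for the exact lifetime is limited, so try spare disks if you need to know yours.

1. Add 0.2 µm polyethersulfone membranes, and follow uptake by the finished samplers in spiked site water, refreshed before a tenth is cleared.
2. Fit M(t) = M∞(1 − exp(−kt)). Calculate Rs as the slope of mass against time through ln(2)/k, divided by average water concentration.
3. Split the 15 days into periods no longer than that half-time, unless later data support practically the same slope. Covered samplers can have half-times of only six days.
4. Inspect replicate disks at each exchange, calculate M/(Rs × t), and average by duration.

Removal is then 100 × (1 − Cout/Cin), provided the outlet sampling allows for travel time through the wetland.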